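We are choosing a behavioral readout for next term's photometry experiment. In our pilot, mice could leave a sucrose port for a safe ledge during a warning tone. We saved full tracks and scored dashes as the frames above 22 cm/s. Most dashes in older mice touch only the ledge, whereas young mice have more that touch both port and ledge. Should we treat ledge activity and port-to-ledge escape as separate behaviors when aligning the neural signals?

First check that they are separate. A threshold captures only a movement's fastest part, so an escape that starts slowly can be labeled ledge-only. Add about 1 s of track before and after every dash, relabel it as port, ledge, both or neither, and record the order of visits. Compare ages under both labelings, confirming the window against video. Ledge-only dashes that become port-to-ledge trips belong with the escapes. Define your photometry events after this step, or you may contrast two speed profiles of the same journey.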